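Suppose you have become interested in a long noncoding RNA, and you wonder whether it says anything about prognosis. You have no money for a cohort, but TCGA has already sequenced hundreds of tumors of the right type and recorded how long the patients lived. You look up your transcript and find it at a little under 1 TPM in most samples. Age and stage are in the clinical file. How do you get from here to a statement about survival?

Most of you would download the latest matrix and fit one model. But with so few reads, decisions about which reads belong to your gene can help determine who looks high. Two standard quantifications of the same patients can correlate at only about 0.4 and support different survival conclusions. One matrix will never show you that.

So take two. UCSC Xena has GDC STAR and legacy RSEM values, both already logged. Declare one primary before you look at outcomes, and keep the patients whose primary tumors appear in both. Calculate Spearman and Pearson correlations, and count how many stay on the same side of the median. A coin would manage half.

Now, within each source, subtract the mean and divide by the standard deviation. Fit the same Cox model twice, with the same people and covariates, and show me both hazard ratios, both intervals and the agreement. If the conclusions part ways, you keep your primary estimate and call it processing-sensitive. We have little evidence on how often this happens, which is why you measure it for your own gene.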